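# Checking for escapers in conditional NMDA receptor knockouts

When recording from Cre;flox/flox mice, people usually treat every reporter-positive cell as a knockout. That assumption fails in CA1 neurogliaform cells of Htr3A-Cre (BAC line NO152);Ai14;Grin1 flox/flox mice. At stratum lacunosum-moleculare inputs, only about a quarter of labeled cells lose all synaptic NMDA current. Another quarter have NMDA/AMPA ratios between 0 and 1, below the wild-type range. About half escape, keeping ratios above 1. The distribution is essentially the same at postnatal days 6–11 and 16–21.

The difference matters. At days 16–21, cells below 1 have more frequent spontaneous AMPA events than escapers or reporter-negative cells. They also have larger events and lower paired-pulse ratios than wild-type cells.

The floxed allele itself can be inactivated efficiently. With Nkx2.1-Cre, neurogliaform cells from the medial ganglionic eminence lose nearly all synaptic NMDA current by days 16–21, so pooling labeled cells remains appropriate there. Incomplete recombination by Htr3A-Cre may cause the escape, but the two drivers target different lineages, which could also explain the contrast. Escape rates in adults or with other cell types, regions, drivers or alleles aren't established, so check those too.

Start with these steps, which apply whichever cause is right.

1. **Calibrate each driver.** At your working age, measure NMDA/AMPA ratios in about 15 labeled mutant cells from several animals, plus age- and lineage-matched controls. Use peak amplitudes, recording AMPA at −70 mV and then NMDA at +50 mV in 5 μM DNQX, with inhibition blocked and the stimulus unchanged. Compare absolute NMDA currents too, because larger AMPA currents also lower the ratio. The calibration is working if controls give a clear lower limit against which you can count escapers.

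2. **Classify every cell when loss is mosaic.** Analyze cells below and above that limit separately. Use 1 for the Htr3A preparation above, and set your own cutoff elsewhere. Sorting is working if cells below the cutoff also have small or absent NMDA currents under comparable stimulation.

3. **Use escapers as within-slice controls.** A ratio above 1 can still reflect partial loss, so also record reporter-negative neurogliaform cells in mutant slices, and keep your wild-type animals. If these three groups agree on your readout and only cells below the cutoff differ, that supports a cell-autonomous effect. If the three disagree, consider partial loss, network effects or lineage differences.

Let the calibration decide your design. If nearly all labeled mutant cells lack NMDA current, pool them. If many overlap the control range, classify each cell and budget extra recordings, about twice as many with this Htr3A cross.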